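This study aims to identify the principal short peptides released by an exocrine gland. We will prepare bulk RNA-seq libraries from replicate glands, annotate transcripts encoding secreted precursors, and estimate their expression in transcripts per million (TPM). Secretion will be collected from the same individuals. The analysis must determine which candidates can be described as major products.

**Rationale.** Heavy coverage of a long 3′ untranslated region (UTR) can give a gene a leading TPM while its peptide is scarce. This is established for a pair of ant venom genes, and its wider prevalence is unknown.

**Screening.** We will view the alignments and confirm the boundaries of every leading candidate. Mean 3′ UTR depth will be divided by mean coding depth. Controls will be well-expressed transcripts from the same library, matched for total and UTR length. This screen detects imbalance without separating scarce coding RNA from poorly captured coding RNA.

**Ranking.** Evenly covered candidates will keep their TPM. If controls share a candidate's skew, we will address library bias first. If the candidate greatly exceeds them, we will exclude mapping errors and additionally rank all candidates by aligned coding bases divided by coding length. Because improved peptide prediction is unproven, both rankings will be reported.

**Confirmation.** Disagreements will go to mass spectrometry of the secretion. Important candidates missed by untargeted runs will receive a calibrated, targeted assay before exclusion. A skewed candidate will be called major only when its measured peptide supports that description.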